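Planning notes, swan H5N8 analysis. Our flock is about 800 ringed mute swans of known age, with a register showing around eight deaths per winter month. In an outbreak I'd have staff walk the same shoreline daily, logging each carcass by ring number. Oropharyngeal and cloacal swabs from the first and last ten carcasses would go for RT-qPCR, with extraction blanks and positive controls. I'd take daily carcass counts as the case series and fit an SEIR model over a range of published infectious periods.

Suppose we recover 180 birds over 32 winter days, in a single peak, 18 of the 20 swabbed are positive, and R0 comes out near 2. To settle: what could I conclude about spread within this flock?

Let's start with the 160 untested carcasses, since ordinary winter deaths could be padding our case series. The register predicts eight or nine deaths in 32 days, against 180 recovered, so background is about 5%. Even doubling it leaves over 160 excess deaths. We also have 18 positives out of 20 from the two ends of the outbreak, where ordinary deaths should be most prominent. Subtracting a quarter of a bird per day should barely move the fit.

Next we ask whether deaths can stand in for infections. If the fraction dying and being found stays reasonably steady, carcasses rise at the same early exponential rate as infections, only later. Walking the same shoreline daily supports that. Converting growth to R0 depends on the assumed latent and infectious periods, so we report the range. We also shouldn't equate deaths with all infections: an R0 of 2 would infect roughly 80% of a fully susceptible, well-mixed flock, while we recovered 22.5%. Survival, prior immunity and missed carcasses could all contribute to that gap.

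So we can conclude that an H5N8 outbreak killed about 170 recovered birds, a little over a fifth of the flock, in a wave consistent with sustained spread within it. Under the model, each early infection produced about two more, directly or through shared water. Background mortality doesn't change that reading. Carcass counts alone can't tell us the contribution of visiting birds or how many swans were infected and survived, and for the latter we'd want serology.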